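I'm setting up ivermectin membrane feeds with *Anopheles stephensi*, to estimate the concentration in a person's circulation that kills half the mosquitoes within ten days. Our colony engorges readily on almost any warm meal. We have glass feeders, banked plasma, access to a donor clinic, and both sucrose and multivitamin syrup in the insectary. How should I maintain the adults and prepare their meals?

Refusal to feed is the usual anxiety, but your colony's appetite disposes of that. The subtler matter is that you have several options that could all give healthy controls. Such options need not give the same drug response, because an untreated group cannot display an interaction with treatment.

Relatives of your species illustrate this. Compared with whole blood at the same ivermectin concentration, plasma kills fewer *An. dirus* yet more *An. minimus*, and the reason is unknown. Extended vitamin feeding inflates the LC50 in *An. dirus*, with no shift evident in *An. minimus*. For *An. stephensi* I can only suspect such effects, and plasma could make the drug look either better or worse than it is.

So spike fresh whole blood, adding one part of drug diluted in AB-positive plasma to 99 parts blood. Before ever using plasma alone, compare it with blood at matched, partly lethal concentrations. Try 5% syrup with 5% sucrose for the first 48 hours of adult life, followed by 10% sucrose, beside sucrose-only females of the same cohort. Adopt that schedule if it keeps control deaths low without materially moving the LC50.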